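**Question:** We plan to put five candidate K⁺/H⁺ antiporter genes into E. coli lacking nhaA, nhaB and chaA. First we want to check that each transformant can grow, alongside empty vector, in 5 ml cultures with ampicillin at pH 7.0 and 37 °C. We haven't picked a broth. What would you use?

**Best answer:** Growth comparisons can mislead when cells have another means of meeting the challenge, because the gene under test then seems unnecessary. In this host, added potassium lets even empty vector grow at pH 8.0, probably through leftover transporters. Rescue tests therefore omit KCl and are read after 24 hours at pH 8.0, since pH 8.5 can stop real positives.

That problem needs an alkaline challenge that the control is supposed to fail. At pH 7.0, the host grows with or without added KCl, so there is no rescue to conceal. Use the customary broth of 10 g tryptone and 5 g yeast extract per litre with 87 mM KCl, and compare OD600 as usual.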